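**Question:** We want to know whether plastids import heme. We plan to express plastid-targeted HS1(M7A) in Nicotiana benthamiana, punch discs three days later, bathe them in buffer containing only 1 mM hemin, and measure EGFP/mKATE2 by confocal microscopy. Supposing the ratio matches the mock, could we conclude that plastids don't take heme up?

**Best answer:** Your reagent has several layers to cross before the one you're studying, and a holdup at any of them gives the same blank. Gently isolated leaf hairs, for instance, stay pale after brief pectin staining despite containing pectin, probably because undamaged walls admit dye slowly.

Here you could blame the plastid envelope for excluding hemin that never entered the cell. Without surfactant, hemin baths can leave even cytosolic sensors unmoved, probably from poor uptake. Experience differs among labs, so require a cytosolic response against vehicle before interpreting import.

Alongside, raise internal heme with its precursor 5-aminolevulinic acid (0.5–2 mM, 24 hours, dark), and lower it with gabaculine (125–500 µM, 24 hours). Ratios should fall and rise, respectively, in cytosol, plastids and mitochondria, though barely in nuclei. If these work while hemin doesn't, suspect delivery and leave import undecided.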